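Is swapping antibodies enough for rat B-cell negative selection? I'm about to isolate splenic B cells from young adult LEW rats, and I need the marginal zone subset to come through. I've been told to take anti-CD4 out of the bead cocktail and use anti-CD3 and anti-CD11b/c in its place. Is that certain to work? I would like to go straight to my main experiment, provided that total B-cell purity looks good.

It isn't certain, although it is the right thing to try first. The reason for the advice is solid: most marginal zone B cells in LEW spleen have CD4 on their surface, and close to half have T-cell levels. You should expect anti-CD4 beads to pull some out. The swap removes that route of loss, but how well your particular cocktail preserves them has to be measured.

Purity can't tell you. You could lose most of the subset and still have an excellent figure, with follicular cells making up the difference.

Do one practice separation. Count live cells going in and coming out, and stain both samples for CD45RA and HIS57, with the double-positive singlets as your marginal zone population. Convert the marginal zone and follicular percentages into absolute numbers. Then work out, for each subset, recovery = number out / number in.

If marginal zone recovery lags far behind follicular recovery, revise the cocktail and repeat. If the two are close, use that cocktail for your main experiment.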